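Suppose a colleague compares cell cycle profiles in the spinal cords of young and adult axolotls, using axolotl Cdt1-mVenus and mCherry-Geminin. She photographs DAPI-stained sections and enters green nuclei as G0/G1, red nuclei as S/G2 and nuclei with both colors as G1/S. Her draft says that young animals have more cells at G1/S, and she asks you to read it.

Her G1/S column could include G2/M cells, since this reporter is also double-positive from G2/M through mitosis in cultured axolotl cells. Labs differ in what they find, so she should check her DAPI images at both ages. If early mitoses are red only and double-positives have near-G1 DNA, her scoring stands. If early mitoses carry both colors, or some double-positives have doubled DNA, she should try an EdU pulse spanning G2 plus M, starting with 24 hours. She should then report labeled double-positives as probable G2/M and compare ages using the unlabeled ones as G1/S.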